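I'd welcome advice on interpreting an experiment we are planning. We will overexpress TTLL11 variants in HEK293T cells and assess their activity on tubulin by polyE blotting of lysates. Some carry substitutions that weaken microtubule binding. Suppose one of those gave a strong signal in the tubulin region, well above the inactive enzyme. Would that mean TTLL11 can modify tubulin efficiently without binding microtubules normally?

What stands out is that you are testing binding mutants in whole lysate, where polyE signal near tubulin need not track tubulin modification. TTLL11-transfected HEK293T cells show an unidentified band between α- and β-tubulin. With I594W and R601E it persists, although tubulin glutamylation is markedly reduced. Your supposed signal would show that the variant is catalytically active, but much of it could come from that band. Here is how to find out.

1. Put the variant beside empty vector, wild type, catalytically dead E441G and I594W, and confirm similar enzyme expression.
2. Make a resolving gel at 10%, using a stock of 40% acrylamide with 0.54% w/v bis, 375 mM Tris-HCl at pH 9 and 0.1% SDS (Sigma L5750). The stacking gel is 3.5%, with 125 mM Tris-HCl at pH 6.8 and 0.1% SDS. Apply 150 V for 80 minutes in 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS.
3. Stain with polyE, and establish where α and β run using an antibody against each. This is essential, because the first polyE band beneath α is easily misnamed β.
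4. Quantify the three bands individually. Add α and β, normalise to tubulin loading and express the result relative to wild type. Keep the middle value out of this sum. Subtracting E441G is no substitute, as it leaves behind any signal that requires active enzyme.
5. Inspect I594W. Both tubulin signals should be weaker, though they may still be visible, and the middle band should remain. If the lane resembles wild type, recheck band identities and expression. If there is no middle band, make sure both tubulin signals fall, since it could overlap either.

If your variant keeps mainly the middle band, report it as defective on tubulin. Call it efficient only if the identified α and β signals stay near wild-type levels.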